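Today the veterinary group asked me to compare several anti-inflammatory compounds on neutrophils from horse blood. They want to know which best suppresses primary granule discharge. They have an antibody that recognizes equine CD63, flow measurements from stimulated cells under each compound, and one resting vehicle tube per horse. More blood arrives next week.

I need supernatants from that blood. Depending on the pathway blocked, CD63 may fall only by half while myeloperoxidase release stops entirely, so staining could pick the wrong winner. That concern comes from limited mouse evidence, and I'll test it in horses by measuring both. Each compound also gets a resting tube, since altered signaling may lower baseline CD63.

I'll subtract each treatment's resting value from its stimulated value, then compute 100 × (1 − treated increase / vehicle increase). Equine myeloperoxidase ELISA results from at least three horses will decide the order, provided the cells stay viable.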